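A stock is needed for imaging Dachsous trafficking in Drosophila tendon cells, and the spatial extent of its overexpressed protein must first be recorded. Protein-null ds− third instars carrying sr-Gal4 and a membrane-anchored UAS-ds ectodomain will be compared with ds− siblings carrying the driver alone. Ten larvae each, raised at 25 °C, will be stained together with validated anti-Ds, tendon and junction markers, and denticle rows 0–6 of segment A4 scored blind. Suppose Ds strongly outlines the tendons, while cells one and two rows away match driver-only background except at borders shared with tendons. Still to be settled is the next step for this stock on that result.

The decision rests on whether the staining shows Ds confined to the cells that make it. The only signal associated with neighbouring cells lies at their borders with tendons. Apposed membranes there are too close for conventional light microscopy to separate, so protein on the tendon surface necessarily outlines that side of the neighbour. The ectodomain also binds Fat across the junction, which would concentrate it at exactly those contacts. Shared-border staining therefore requires no transfer between cells.

The null background removes endogenous signal, but it also leaves Fat throughout the epidermis without its usual partner. That free Fat could help retain the construct at tendon contacts, and could equally capture any ectodomain shed from its anchor. Appreciable spreading would then be expected to mark the other borders of nearby cells. These match driver-only siblings stained alongside them, which also argues against meaningful Gal4 activity outside the tendons. Traces below detection remain possible, but would not compromise a record of where the protein can be imaged.

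Overexpressed Ds is also a polarity signal, and may reorient denticles or redistribute Fat in cells that contain none of it. Such effects could make denticle pattern an unreliable guide to cell identity. Here, independent tendon and junction markers define the cells, and scoring is blind across ten larvae per genotype. Any polarity change farther away would concern the reach of signalling, which is separate from the location of the protein.

The anchored ectodomain lacks the normal cytoplasmic tail, so its sorting may differ from that of full-length Ds. This defines what later images describe, but does not weaken the localisation result, and the strong tendon signal confirms that the antibody recognises the truncated product.

The result supports, with good confidence, recording the overexpressed ectodomain as restricted to tendon cells and their shared borders, within detection limits, in third-instar A4 at 25 °C. The stock will proceed to trafficking imaging under those conditions without further mapping.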